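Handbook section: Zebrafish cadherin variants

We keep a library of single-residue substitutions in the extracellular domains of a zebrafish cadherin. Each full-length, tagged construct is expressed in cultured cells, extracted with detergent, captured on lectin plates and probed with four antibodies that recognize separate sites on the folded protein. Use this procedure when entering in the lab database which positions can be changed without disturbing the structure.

1. Titrate lysate and antibodies into the linear range using wild type, because excess reagent can conceal partial losses.
2. Express binding as 100 × (mutant − mock)/(wild type − mock). Set aside variants with tag signals below about 40% of wild type, since scarcity mimics misfolding.
3. Flag possible misfolding when all four antibodies fall below 50%. Losing just one may reflect a local change.
4. **Repeat the panel by flow cytometry on fixed, permeabilized cells, including variants that passed.** This step matters most, because a region can look sound in lysate yet lose binding broadly in membranes. Extraction and capture may alter epitope exposure or select certain molecules. Titrate again, aim above five times background, and keep the same cutoff.
5. Record each variant, by domain, as retained in both, impaired in both, or format-dependent. Evidence for large discrepancies is narrow, so each domain needs its own comparison.
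6. Replicate disagreements and check surface delivery, since neither assay is definitive.

Until cells have been tested, enter "binding retained after solubilization and lectin capture" and leave tolerance unassigned.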